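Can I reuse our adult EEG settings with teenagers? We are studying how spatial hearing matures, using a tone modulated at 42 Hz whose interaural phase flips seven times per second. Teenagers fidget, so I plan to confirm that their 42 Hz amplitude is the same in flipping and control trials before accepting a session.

A response to periodic flips contains harmonics, and your sixth lands exactly on 42 Hz. In adults, expect that peak to grow modestly with flipping, even though a lone flip can suppress it. Your rule could therefore reject teenagers who sat perfectly still.

Modulate at 84 Hz instead, where the harmonics should be weak enough for a fairer comparison. The evidence comes mostly from older adults, and harmonics are only the suspected cause of the increase, so pilot it. Check that flipping adds no clear peaks at 77 and 91 Hz.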